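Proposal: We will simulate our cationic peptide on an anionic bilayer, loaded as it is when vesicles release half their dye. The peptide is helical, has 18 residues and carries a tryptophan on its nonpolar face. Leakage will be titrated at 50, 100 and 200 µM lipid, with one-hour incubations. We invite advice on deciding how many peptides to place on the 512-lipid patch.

Review: The simulation needs a count of bound molecules, whereas the experiment supplies a measure of damage. Working backward from damage to occupancy requires assumptions about everything in between, and a tidy fit does not verify them.

It will be tempting to plot half-leakage dose against lipid and use the slope as your loading. You might then overcrowd the patch and describe defects that the real coverage never produces. Partition coefficients from such equi-activity plots can exceed tryptophan-derived ones severalfold, possibly because efflux records irreversible events while fluorescence reports each peptide's surroundings. The evidence is confined to one system, so the gap for yours needs testing.

Treat the slope as apparent, and obtain the loading from free peptide. Incubate dye-free vesicles at each lipid concentration with doses bracketing half leakage, under the assay conditions. Record blank-subtracted emission spectra with 280 nm excitation. Resolve each into two log-normal bands, holding the free band's shape and position to those of a known solution in buffer, which also calibrates its amplitude. Subtract free from total peptide, divide by lipid, and multiply by 512. Do this separately for each condition you simulate, because partitioning can change non-monotonically with both peptide and lipid concentration.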